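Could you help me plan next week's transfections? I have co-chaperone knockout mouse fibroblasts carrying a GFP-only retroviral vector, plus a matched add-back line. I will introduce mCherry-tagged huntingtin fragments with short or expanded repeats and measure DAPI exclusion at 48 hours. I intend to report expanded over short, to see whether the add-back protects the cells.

Add mCherry-only and no-DNA reagent wells for both of those exact lines. Your knockout may be harmed by short huntingtin, or even by mCherry. If both repeat lengths kill equally, your ratio will read one however much the add-back helps.

First express all three constructs as viability divided by that line's no-DNA viability. Then inspect the controls. Switch to an mCherry denominator only if it sits near one in both lines. Failing that, present all three against no DNA. Attribute toxicity to the expansion only where expanded falls below short.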